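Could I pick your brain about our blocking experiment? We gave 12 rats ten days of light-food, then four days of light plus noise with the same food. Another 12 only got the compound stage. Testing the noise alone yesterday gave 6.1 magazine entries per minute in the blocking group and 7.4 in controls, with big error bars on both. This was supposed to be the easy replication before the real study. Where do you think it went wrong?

My best guess is that you have partial blocking and a test too noisy to show it. Twelve per group only reliably detects a large effect, and a salient noise is hard to block with a light.

Check your existing data first. Subtract pre-cue entries and look at the first four test trials before extinction sets in. Score time in the magazine and latency to enter too, since entries can miss learning in a rat that stays put or simply arrives sooner. Report all three, whichever shows a difference.

If both groups respond well above baseline, blocking was probably weak. Use a quieter noise, or pretrain the noise and block the light. If responding to the light was still climbing on day ten, extend that stage to 14 to 16 days. If neither group is much above baseline on any measure, the controls learned too little for blocking to show, so give six to eight compound days. You can try that with these rats by adding four days and retesting, though treat the result as exploratory.

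For the rerun, I'd use a within-subject design, which removes much of the variation between rats and equates their training. Reinforce one visual cue and not another, then pair each with a different sound and reinforce both compounds, counterbalancing throughout. Keep some pretraining trials in the compound sessions, then test both sounds without food. Sixteen rats is a reasonable start.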